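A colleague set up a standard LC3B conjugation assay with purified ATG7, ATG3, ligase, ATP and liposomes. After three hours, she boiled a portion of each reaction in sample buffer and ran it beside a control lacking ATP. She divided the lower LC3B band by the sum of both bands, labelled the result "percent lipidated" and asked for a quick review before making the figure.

Separate the membranes from the soluble protein before any sample buffer goes in. ATG7 activates LC3B by AMPylating it, and this soluble intermediate can run alongside LC3B-II. Her lower band may contain both, making the percentage too high. Even a spotless no-ATP lane offers no reassurance, because neither species forms without ATP.

She should repeat the assay with precleared proteins, adding one control without ATG3 and another without liposomes. After spinning at about 180,000 × g for 30 minutes, she should promptly remove all the supernatant, bring both fractions to the same volume and load equal amounts by volume. Percent lipidated is then 100 times the lower pellet band, divided by every LC3B band in the two lanes combined.

The no-ATG3 tube is the most informative control, since it allows AMPylation while blocking conjugation. Its pellet, together with the no-liposome pellet, also shows background from sticking to the tube.

There is no standard size for this error. If the lower supernatant band is a negligible share of total LC3B in every condition, her original calculation can stand.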